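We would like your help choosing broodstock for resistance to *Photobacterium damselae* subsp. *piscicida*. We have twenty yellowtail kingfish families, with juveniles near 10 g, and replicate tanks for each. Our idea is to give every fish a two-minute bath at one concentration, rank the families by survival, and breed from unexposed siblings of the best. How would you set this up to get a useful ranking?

I would give the fish a small tail cut before choosing any concentration. Intact kingfish survive brief baths relatively well because the bacterium struggles to cross skin and mucus. Your ranking could rest on a few chance deaths, and moving between 10⁴ and 10⁷ colony-forming units per mL does not consistently change mortality.

After ethical approval, take spare juveniles from across the families, anesthetize them, cut each tail once to 1–2 mm with a scalpel, and bathe them for two minutes at a series of concentrations. Pick one that leaves enough deaths and survivors to compare families, then challenge every family identically.

Is that sure to identify the best parents? You can rely on cutting to make mortality dose-dependent in 10 g kingfish with the one isolate for which this is known. The ranking is less certain, since a wound can bypass resistance that resides in the skin. If your isolate differs, first compare small, separately housed cut and uncut groups under equal anesthesia at your top dose. Keep the plain bath if it causes enough culture-confirmed disease, and if only cut fish reach that level, rank your families after cutting.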